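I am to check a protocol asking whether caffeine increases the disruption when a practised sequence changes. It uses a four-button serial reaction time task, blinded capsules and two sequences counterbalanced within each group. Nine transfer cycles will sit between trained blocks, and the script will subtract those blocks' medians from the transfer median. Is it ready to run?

One sequence might be easier, but counterbalancing covers that. What bothers me is taking one value from a period during which the participant changes. A strong effect in a small portion gets lost among the rest. I remember that a kinase can alter the few protein complexes it binds while a measurement of all the complexes shows nothing.

My small portion is the start of transfer. Predictions begin adapting within two or three cycles, so the remaining cycles probably dilute the cost. Readjustment after the return probably raises my baseline too. I could miss a caffeine effect, or mistake faster adaptation for less disruption.

I'll change the script first. It must give median correct reaction time per cycle. I'll preregister initial cost as the first two transfer cycles minus the final training cycles, treating that window as a sensible guess. Adaptation will be early minus late transfer, corrected for drift in training. Recovery gets its own score, and if I need the return block for drift correction, I'll omit its first three cycles.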